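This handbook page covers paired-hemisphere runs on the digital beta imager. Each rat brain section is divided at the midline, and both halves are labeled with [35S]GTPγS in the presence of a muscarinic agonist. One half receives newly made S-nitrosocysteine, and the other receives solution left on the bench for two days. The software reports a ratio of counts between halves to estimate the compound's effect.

The denominator contains decomposed donor, which can nearly eliminate receptor responses, while fresh donor enhances muscarinic signaling. Evidence is limited, so check your stock.

1. Pair aged solution separately with untreated and pH-matched vehicle halves, subtracting each treatment's basal counts, because decay does not guarantee inactivity.
2. Test several receptors, including adenosine A1, which fresh donor largely spares. General suppression disqualifies the stock.
3. Confirm fresh-donor effects with fresh S-nitrosoglutathione and by reversal with 1 mM dithiothreitol during labeling, because the ratio alone cannot establish specificity.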